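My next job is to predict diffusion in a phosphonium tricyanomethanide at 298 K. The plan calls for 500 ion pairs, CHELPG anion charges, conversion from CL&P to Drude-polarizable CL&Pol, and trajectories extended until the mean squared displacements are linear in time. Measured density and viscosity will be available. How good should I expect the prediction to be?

Short sampling is the standard worry, but running into the linear regime takes care of that. I'm less comfortable about assigning an inner atom's charge from the potential outside the ion. The fit may barely constrain it, and polarizable surroundings probably exaggerate whatever it gets wrong.

My central carbon sits among three cyano groups, much as boron sits among four in tetracyanoborate. That anion, given CHELPG charges and Drudes, aggregates and diffuses some four to seven times too slowly, despite reasonable nonpolarizable behaviour. Mine is planar, with a more exposed centre, so I can only suspect that I'd underestimate its mobility.

For tetracyanoborate, the cure is atomic dipole moment corrected Hirshfeld (ADCH) charges, with Lennard-Jones scaling restricted to cation–anion pairs. I'll therefore build CHELPG and ADCH versions, both with that scaling, equivalent atoms averaged and a net charge of −1. If I'm right, CHELPG should show more close anion–anion contacts after polarization, and slower ions. I'll choose between the versions by the measured density, and by whether diffusion ranks sensibly against a related liquid of known viscosity.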